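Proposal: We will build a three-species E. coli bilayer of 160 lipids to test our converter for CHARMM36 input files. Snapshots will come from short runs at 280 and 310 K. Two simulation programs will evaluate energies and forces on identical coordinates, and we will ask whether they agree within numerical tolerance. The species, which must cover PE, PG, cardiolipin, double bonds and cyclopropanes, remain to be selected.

Review: A few lipids will be replacing many, and a more uniform mixture probably packs more readily. With only dominant native chains, cold bilayers can become overly ordered. Structural work may therefore call for Δ9 in place of Δ11, and a lipid without saturated chains to keep saturation right. Experience is mixed, so anyone doing such work should check against the full composition.

For that bias to mislead you, though, your answer would have to depend on the membrane being realistic. Both programs receive the same coordinates, and a correct conversion must give matching forces whether the snapshot is fluid or partly gelled.

Choose the commonest native lipids that cover your listed chemical groups, and go straight to comparing the energy terms.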